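A test tuned to one form of something can declare other forms missing. Chemists recognize the peptide structures called β-sheets by an X-ray scattering peak at 4.8 Å. Yet some sheet-rich fibrils lack it, possibly because they pack obliquely, and need infrared spectroscopy to reveal their sheets.

Biologists studying the fly protein Mmp1 face similar logic by a different mechanism. An antibody listed against a shared domain overlooks one splice form, probably because it binds a neighbouring stretch that varies. Both tests are narrower than their reputations.

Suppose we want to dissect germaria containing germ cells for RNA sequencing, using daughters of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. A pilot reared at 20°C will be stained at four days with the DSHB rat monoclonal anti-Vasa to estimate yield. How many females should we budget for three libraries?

That budget rests on one narrow test of a two-form target, and unseen forms lower any estimate. The antibody's site is the signature, and the parents supply the forms. The pilot could demand far too many flies, or sink a feasible project.

The monoclonal recognizes only melanogaster Vasa, whereas only simulans Vasa is detectable in these hybrids from the germarium through stage 3. The miss rate is unmeasured, so no correction factor exists. Run the pilot with an antibody verified on both species' germaria. Then divide the occupied germaria needed by the average found per female, including females with undeveloped ovaries in that average.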